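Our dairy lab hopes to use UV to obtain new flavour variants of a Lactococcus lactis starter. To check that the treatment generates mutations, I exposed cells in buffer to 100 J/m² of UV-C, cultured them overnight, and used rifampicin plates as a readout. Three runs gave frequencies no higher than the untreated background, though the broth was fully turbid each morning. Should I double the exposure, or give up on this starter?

Try less UV first. You may be killing the cells that would have become mutants, and a handful of survivors can still cloud broth overnight.

Expose equally dense, equally deep aliquots from several cultures to 0, 2, 5, 10, 20 and 100 J/m². Check viability right away, then regrow away from light. Work out resistant cells per viable cell, and divide each treatment's median by the background median. Choose a dose combining strong induction with ample survivors. This advice rests on a few Pseudomonas strains, so let your starter's results set the final range.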